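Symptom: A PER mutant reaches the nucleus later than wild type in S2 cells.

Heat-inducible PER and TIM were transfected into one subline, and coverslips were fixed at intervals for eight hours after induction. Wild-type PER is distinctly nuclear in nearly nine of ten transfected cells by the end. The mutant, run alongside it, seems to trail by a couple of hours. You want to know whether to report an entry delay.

PER/TIM entry curves depend on the cells' import capacity as well as on the proteins themselves, because importin α1 must bind TIM, which carries PER inside. Some S2 sublines appear to have too little. The warning sign is slow wild-type entry that stalls with about half the cells still cytoplasmic, and it calls for a test with and without added full-length importin α1.

Here, wild type becomes distinctly nuclear in nearly every cell unaided. Import is already efficient, so go ahead with the ordinary comparison.

1. Code the slides and score at least 100 cells per construct at each time.
2. Count nuclear, uniform and cytoplasmic cells separately.
3. Compare onset and plateau, and repeat with fresh transfections of the same subline.

A wait of several hours is no reason to distrust these cells, since efficient sublines can also show lags of five or six hours. If the difference repeats, report delayed entry of the mutant in S2 cells. Any claim about circadian timing needs confirmation in pacemaker neurons.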